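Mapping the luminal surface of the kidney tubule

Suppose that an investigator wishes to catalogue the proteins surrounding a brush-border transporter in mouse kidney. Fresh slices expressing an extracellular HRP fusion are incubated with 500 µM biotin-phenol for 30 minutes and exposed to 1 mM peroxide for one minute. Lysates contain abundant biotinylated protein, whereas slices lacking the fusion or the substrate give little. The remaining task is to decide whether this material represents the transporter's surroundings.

A lysate cannot show where labelling occurred. Although the quoted radius is 20–300 nm, these conditions can deposit most biotin on basement membrane micrometres away, probably because radicals outnumber nearby targets. Such labelling depends on both enzyme and substrate and therefore passes the usual controls.

The remedy is to produce fewer radicals. Label slices at 500, 50, 40, 20 and 10 µM with everything else fixed, or shorten the reaction to about 15 seconds. Stain for transporter and biotin, and compare their peaks along lines running from the lumen through the basement membrane. For each cell, calculate

R = (brush-border intensity − background) / (basement-membrane intensity − background).

Adopt conditions that combine high R, overlapping peaks and reliably visible signal, and confirm them by imaging before proteomics. Distant label can be attributed to matrix if it disappears from fixed slices after 30 minutes in 0.05% collagenase.

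These amounts derive from limited imaging of fly tissue, so kidney may require others. Moving to isolated tubules or to a bait in another compartment requires a fresh series.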